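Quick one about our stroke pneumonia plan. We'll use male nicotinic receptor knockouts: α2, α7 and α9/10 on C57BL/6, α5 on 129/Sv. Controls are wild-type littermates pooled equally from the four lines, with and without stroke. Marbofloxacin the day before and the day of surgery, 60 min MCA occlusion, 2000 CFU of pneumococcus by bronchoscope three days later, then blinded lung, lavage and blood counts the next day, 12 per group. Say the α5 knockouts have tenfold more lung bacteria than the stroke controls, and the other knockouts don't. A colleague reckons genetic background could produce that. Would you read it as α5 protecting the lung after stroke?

Let's write out who is in our stroke control group: three 129/Sv mice and nine C57BL/6. All twelve α5 knockouts are 129/Sv, so pooling has removed most of the littermate matching.

How large would a strain effect need to be? On log counts, the pool carries a quarter of that effect, leaving three quarters in our comparison. A one-log gap therefore needs about 1.3 logs between strains, or roughly twentyfold. The C57BL/6 knockouts would then sit only about twofold below the pool, easily lost in CFU scatter. Background alone would give us just the pattern described.

Is twentyfold plausible? It is a little over four doublings. Pneumococcus can double in roughly an hour, and we allow about 24 hours for growth to compete with clearance. A net difference of only 0.2 doublings per hour gets us there. Mouse strains differ substantially in pneumococcal control, and these backgrounds can also differ in injury after MCA occlusion, which drives immunosuppression. The required effect is well within reach.

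So we can't read this as α5 protecting the lung, and your colleague's explanation is credible. We need α5 knockouts against their own 129/Sv wild-type littermates, about twelve per group, with stroke and sham surgery for both genotypes and infarct sizes measured. Our three existing 129/Sv stroke controls offer a first hint: if they are also high, background is favoured. An excess over matched littermates would support protection by α5, and a larger excess after stroke than sham would tie that protection to stroke.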